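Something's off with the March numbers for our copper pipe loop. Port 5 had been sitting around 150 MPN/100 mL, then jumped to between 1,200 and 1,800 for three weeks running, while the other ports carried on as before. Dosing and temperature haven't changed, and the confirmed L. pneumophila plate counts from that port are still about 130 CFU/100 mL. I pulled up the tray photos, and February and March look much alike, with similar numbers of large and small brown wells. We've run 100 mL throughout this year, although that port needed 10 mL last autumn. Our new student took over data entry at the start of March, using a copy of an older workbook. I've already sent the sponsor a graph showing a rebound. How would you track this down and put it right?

The old workbook is almost certainly still applying last autumn's 10 mL volume to port 5, multiplying its results by ten. Dividing by ten gives 120 to 180 MPN/100 mL, which fits your baseline, the plate counts and the unchanged trays.

Save an untouched copy, then inspect port 5's volume cell and formula, including hidden columns and lookup sheets. Enter a February well count as a test: it should return ten times the value you originally reported. Confirm from the bench sheets that 100 mL really was run in March. If the multiplier is correct, look for swapped large and small well counts or the wrong MPN table.

Tell the sponsor today: "Please disregard the March rebound at port 5. It appears to be a tenfold calculation error, and plate counts show no increase. A corrected graph will follow once we've verified the records."

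Then recalculate every entry made in that workbook, for all ports, from the raw well counts using the IDEXX Legiolert table. Log the old and new values with the reason, and send the dated replacement graph.

To prevent a repeat, retire the old copies and use one blank template with locked formulas and a required volume for each sample. I'd have the student help build it, since anyone could have inherited that setting.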